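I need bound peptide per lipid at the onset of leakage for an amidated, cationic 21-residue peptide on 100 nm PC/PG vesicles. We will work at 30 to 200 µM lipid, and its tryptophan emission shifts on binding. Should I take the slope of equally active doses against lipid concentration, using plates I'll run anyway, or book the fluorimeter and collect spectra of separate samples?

The first route infers how much is attached from how much happens afterwards. Whenever a response lies several irreversible steps beyond attachment, its fitted parameters may reflect the whole sequence. Linearity shows that doses scale predictably, but cannot establish what the slope physically means.

In your plates the response is efflux, which depends on peptide inserting, crossing and opening defects. Fluorescence simply sorts peptides by their surroundings. That difference may explain why equi-activity partition coefficients can come out as much as eight times higher, even from good fits. Support is limited to one system, but if yours behaves similarly, you would overstate the bound fraction and think that leakage needs a more crowded membrane than it does.

Book the fluorimeter, since the leakage parameters are only apparent. Make dye-free samples spanning your peptide and lipid concentrations, with the same buffer, temperature and incubation time. Record stirred spectra with 280 nm excitation and subtract vesicle blanks. Fit a known concentration of peptide alone with a log-normal band, then fit each sample with that band, varying only its amplitude, plus a freely adjustable bound band.

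Free peptide, F, is the reference concentration times the sample-to-reference ratio of free-band amplitudes. With total peptide P and lipid L, your answer is (P − F)/L. Interpolate between nearby measurements, because the partition coefficient needn't stay constant, or even change in one direction, as either concentration rises.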